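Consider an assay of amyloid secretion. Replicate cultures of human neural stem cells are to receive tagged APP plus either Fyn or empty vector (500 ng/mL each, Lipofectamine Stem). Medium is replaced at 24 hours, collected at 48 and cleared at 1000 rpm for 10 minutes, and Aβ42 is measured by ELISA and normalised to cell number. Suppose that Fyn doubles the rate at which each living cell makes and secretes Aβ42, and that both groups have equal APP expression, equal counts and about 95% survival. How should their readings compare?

The ELISA measures the Aβ42 that accumulates between the medium change and collection, so with equal cell numbers and APP expression, it should track secretion per cell unless something else adds or removes a substantial amount of peptide.

One possible extra source is cells that die from overexpression and spill their contents. Your gentle spin removes cells but would leave any released soluble Aβ42 behind. However, only about 5% die in either group, and the medium change discards whatever leaked during the first day. To pull a twofold ratio down even to 1.8, equal leakage in both groups would have to amount to a quarter of the control's secreted peptide. Each dead cell would then need to release roughly five days' worth of a living cell's output, which is implausible for cells that continuously export Aβ and have been overexpressing APP for two days at most. Nor is there any excess death in the Fyn group to create a false increase. If its dying cells hold twice as much peptide, their small contribution simply preserves the ratio.

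Some secreted Aβ42 will also be degraded, taken back up or adsorbed to plastic. At the low concentrations typical of conditioned medium, these losses should be roughly proportional to the amount present, so they reduce both readings by a similar fraction. Changing the ratio would require markedly different losses between groups, and nothing here suggests that.

The Fyn cultures should therefore give about twice as much Aβ42 per cell as the empty-vector cultures, provided both readings are blank-corrected and within the standard curve. Under your assumptions, that difference reflects increased production and secretion by living cells.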